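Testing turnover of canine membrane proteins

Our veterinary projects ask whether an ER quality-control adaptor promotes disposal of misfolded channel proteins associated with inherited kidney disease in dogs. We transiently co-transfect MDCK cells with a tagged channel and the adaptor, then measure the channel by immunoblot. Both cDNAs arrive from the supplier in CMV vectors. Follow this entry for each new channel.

1. Give the channel a weaker promoter. CMV output can probably swamp the cell's degradation machinery, leaving even adaptor-bound protein intact.
2. Try SFFV U3, but measure its strength in MDCK cells, because the supporting evidence is limited to HeLa.
3. Reduce channel DNA, replacing it with empty vector, until the with-adaptor/without-adaptor ratio plateaus and is still measurable. A falling ratio means excess channel was concealing turnover.
4. Optimize the adaptor last, under CMV. It cannot substitute for the cell's ubiquitination and extraction factors.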